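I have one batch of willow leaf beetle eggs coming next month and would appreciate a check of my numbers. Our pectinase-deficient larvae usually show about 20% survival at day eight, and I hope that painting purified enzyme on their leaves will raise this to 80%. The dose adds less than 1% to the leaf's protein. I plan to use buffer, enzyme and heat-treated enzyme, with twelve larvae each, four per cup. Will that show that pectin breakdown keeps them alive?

Most people would size this for 20% against 80%, treating the heated enzyme as a second buffer group. That is likely to leave you far short of larvae. Your 1% figure counts protein sealed inside cells that they can hardly break into. Everything you paint on is available to eat, so heated enzyme may save a good share of them.

First, add a group receiving an unrelated protein, such as serum albumin, at exactly the enzyme's mass. Add another receiving galacturonic acid, to ask whether the product of digestion feeds them. Use one wetting agent throughout.

Second, pencil in 50% survival for heated enzyme and albumin. That midpoint is only an assumption, as support for the effect comes from a single species and diet. Try both on spare hatchlings if you can.

Third, recalculate. At 80% power and a two-sided 5% level, each group needs n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², where the p values are the survival proportions being compared. Distinguishing 50% from either extreme takes 36 larvae. If the controls land at 35% or 65%, the narrower gap takes about 135.

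Fourth, allow for cups by multiplying by 1 + (m−1)ρ. Four larvae per cup and an assumed within-cup correlation of 0.1 give 1.3. Your minimum is therefore twelve cups, or 48 larvae, per treatment.

Fifth, demonstrate that heating abolished activity, and that untreated enzyme remains active both in the coating solution and in fed larvae's guts.

Finally, record deaths daily and use Cox regression clustered by cup. Your claim about pectin breakdown rests on active enzyme beating heated enzyme. Albumin's margin over buffer shows what extra protein contributes. Should heated enzyme surpass albumin, suspect incomplete inactivation or impurities. A benefit from albumin with none from galacturonic acid would suggest that pectinase matters because it frees the cells' contents.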